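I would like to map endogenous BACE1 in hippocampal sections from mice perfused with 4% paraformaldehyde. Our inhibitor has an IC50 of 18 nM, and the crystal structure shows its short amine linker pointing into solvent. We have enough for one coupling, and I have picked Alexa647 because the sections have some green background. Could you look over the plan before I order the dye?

A blank section could make you report little BACE1 when your probe simply failed to bind. Even on a solvent-exposed linker, the dye is part of the ligand and can shift potency a hundredfold. A cyanine Alexa647 conjugate can stain live overexpressing cells yet fail after fixation, so put binding ahead of background. Spend your one coupling on the sulfonated rhodamine Alexa488. Evidence for this preference is narrow, so measure the conjugate's IC50 beside the parent's, then check that it stains your fixed sections and that unlabeled inhibitor blocks the signal.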